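What gets lost when signals are added together?

In vision research, it can be the shapes of a neuron's inputs. A flickering bar excites many at once, each sensitive to its own patch of the scene. The recorded sum hides differences in patch size and orientation, which emerge when inputs are mapped individually.

In antibiotic testing, it can be the response itself. Near the lowest inhibitory dose, some susceptible bacteria shift their light-scattering spectra one way, some the other way, and some not at all. Their average suggests resistance. In both fields, the combined reading misrepresents the units that produce it.

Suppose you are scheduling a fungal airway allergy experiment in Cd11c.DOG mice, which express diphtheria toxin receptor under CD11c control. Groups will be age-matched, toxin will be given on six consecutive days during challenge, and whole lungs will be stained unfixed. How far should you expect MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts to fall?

Each of these gates collects several populations and reports only their net change, which may be small however much each one moves. Like the neuron, the gate hides who contributes. Like the bacteria, the contributors here diverge: conventional DCs decline while CD64+ inflammatory DCs increase. Why they increase is unsettled, but in this model the gain can cover the entire loss, inviting a false report of failed depletion.

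Expect little or no fall in either total, and assess success by subset:

1. Include XCR1, CD11b, Mgl2, CD64 and CD26 in the panel.
2. Exclude macrophages with marker combinations, keeping CD64+ DCs.
3. Using inflamed controls, gate XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs.
4. Plot each subset's number and proportion beside the totals.
5. Calculate depletion for each conventional subset as 1 − (mean treated count / mean control count), against equally challenged, toxin-treated wild types.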